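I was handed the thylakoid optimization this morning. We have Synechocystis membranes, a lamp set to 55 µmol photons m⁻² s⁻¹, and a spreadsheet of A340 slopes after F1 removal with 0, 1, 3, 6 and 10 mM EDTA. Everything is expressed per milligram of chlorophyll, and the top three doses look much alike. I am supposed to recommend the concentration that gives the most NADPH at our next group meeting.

I am tempted to say 3 mM, but what else comes off in EDTA? Phycobilisomes do, and our lamp is dim enough for that to matter. Higher doses could be uncoupling better while collecting less light. Dividing by chlorophyll would hide this, because those antennae contain none.

So I need to repeat the series with light capture restored, including at zero EDTA. I'll wash everything twice into buffer with 10 mM MgCl₂, then add purified phycobilisomes, starting near 18 µg phycocyanin plus 9 µg allophycocyanin for 5 µg chlorophyll in a milliliter. The tubes get 20 minutes in the dark at room temperature before I pellet and assay. I'll keep raising the addition until it stops helping, and blot for both F1 and phycobiliproteins.

My target is the rate of unstripped, reconstituted membranes with 2 mM ADP and 5 µM FCCP. I expect 10 mM EDTA plus antennae to get close, at around twice the coupled rate, whereas EDTA alone buys only about a third more. Whether a lower dose would do equally well is unsettled, and the new series will tell me.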